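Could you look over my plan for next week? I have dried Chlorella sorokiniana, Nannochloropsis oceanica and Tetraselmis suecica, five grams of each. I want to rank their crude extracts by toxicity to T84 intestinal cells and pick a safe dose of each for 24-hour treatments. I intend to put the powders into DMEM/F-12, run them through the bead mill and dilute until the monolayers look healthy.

A ranking made that way could mostly reflect what dried onto each powder. Growth-medium residues occur even on freshwater Chlorella, and once they are in a lysate, neither spinning nor filtering removes them. They can lower the tolerated dose by anything from about twofold to orders of magnitude, so the essential change is to wash all three before milling.

1. Suspend 0.5 g of each in DMEM/F-12 to 5 mL. Isotonic medium and gentle mixing help keep the algae whole.
2. Pellet at the slowest speed that works and keep the supernatant. Repeat with fresh medium.
3. Make up to 5 mL, mill at 4°C and confirm breakage under the microscope. Mill an unwashed portion too.
4. Clear beads and debris at 200 × g for 10 minutes. Harder spins or filters may strip out lipophilic constituents. Freeze aliquots at −70°C.
5. Test both preparations in tenfold steps from 1% to 0.0001%, then use finer steps around the threshold. The % w/v equals 100 × starting grams ÷ millilitres of homogenate ÷ dilution factor, so your stock diluted 100-fold is 0.1%. Run the whole 24 hours, since short exposures may overstate tolerance.
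6. Apply the supernatants at the same powder-equivalent doses. Harmful supernatants paired with a gentler extract point to removable material. Add another wash if the last one still causes damage.
7. Measure protein and pigment in supernatants and extracts. Drying can make algae leak, and a depleted extract would also look safe.
8. Rank the washed extracts, dose at half of each limit and confirm viability.

The evidence for this approach is limited to coarse, short-term observations, which is why your paired controls matter. Salts are the likely cause, but algal compounds may contribute. If your interest extends to readily soluble products or the powder as eaten, keep testing both fractions.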